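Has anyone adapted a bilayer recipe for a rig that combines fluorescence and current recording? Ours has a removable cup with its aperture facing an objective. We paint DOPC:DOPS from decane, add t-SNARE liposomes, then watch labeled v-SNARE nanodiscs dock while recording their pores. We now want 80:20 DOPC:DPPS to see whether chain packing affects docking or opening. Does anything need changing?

Yes, the painting solution has to go. Whatever the optics, DPPS is too insoluble in decane to be delivered reliably that way. You could end up imaging a well-sealed membrane with less DPPS than you weighed out. Staying with DOPS would avoid the problem only by abandoning your packing question.

Hydrated lipid can form a bilayer with decane's help, so start with your lipids at 30 mM in water. Stir 1 µL of t-SNARE liposomes into 5 µL of that, lay the cup flat and put the drop on the aperture. Give it an hour in a vacuum desiccator and mount it straight away. Add your trans buffer, then press firmly on top until a little passes through the clogged hole. Add cis buffer and stroke the hole with a fine brush dipped in neat decane. The protein is already there, so omit liposome fusion.

Flush the cis side and confirm thinning by capacitance. Treat your DOPS membranes the same way, and use them to check the procedure on your rig. Some decane remains, and the final DPPS content has not been measured directly.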